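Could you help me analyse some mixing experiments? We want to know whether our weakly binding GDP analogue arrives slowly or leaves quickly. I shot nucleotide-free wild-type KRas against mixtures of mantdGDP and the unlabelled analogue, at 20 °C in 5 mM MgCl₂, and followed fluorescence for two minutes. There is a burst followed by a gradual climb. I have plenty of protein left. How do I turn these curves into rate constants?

Book the instrument again, because you need to see what your KRas does without analogue. Something like a quarter of it may be temporarily unable to bind, and its slow conversion resembles analogue release. Fitting just two binding reactions should then overestimate the analogue's on-rate and, if conversion is the slower process, underestimate its off-rate. Those errors have not been measured directly, and the state is inferred from fits, so let your control decide.

1. Record 1 µM KRas with 1 µM mantdGDP alone for the full two minutes. With the same preparation and buffer, collect traces containing 0.5, 1 and 3 µM analogue.

2. Fit the control to one-step binding by numerical integration, and look for a rise that outlasts the prediction. A good double-exponential fit tells you nothing, since equimolar binding already has a hyperbolic tail.

3. Write R + M ⇌ RM and R + C ⇌ RC for competent protein R, probe M and analogue C. If the control has the extra rise, add non-binding protein through N ⇌ R, with forward rate ka and reverse rate kb. This is the crucial decision.

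4. When N is included, start at equilibrium, with competent fraction ka/(ka + kb). Use 0.75 for that fraction and 5 µM⁻¹ s⁻¹ for both on-rates as adjustable guesses. Fix probe dissociation at 10⁻⁴ s⁻¹, which these traces cannot determine.

5. Fit everything together, control included, using shared constants and signal = offset + scale × [RM]. One parameter set must describe every curve. The analogue's Kd is koff/kon.

6. Substitute GDP as a check. It lowers the plateau and barely leaves, so any slow phase it retains is not replacement. Your weak analogue should hardly alter the plateau.

If conversion and replacement have similar rates, verify the off-rate by chasing prebound analogue with saturating probe. If the analogue only slows binding and adds no phase of its own, report Kd alone.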